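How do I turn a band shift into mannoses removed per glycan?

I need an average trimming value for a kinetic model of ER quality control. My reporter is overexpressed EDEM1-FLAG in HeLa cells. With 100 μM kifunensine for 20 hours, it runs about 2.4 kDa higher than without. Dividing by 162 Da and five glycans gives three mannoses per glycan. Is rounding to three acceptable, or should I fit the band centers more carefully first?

First measure how much of that gap remains after PNGase F digestion, because only the part that disappears belongs in your calculation. Following long kifunensine exposure, EDEM1 can lag behind its control even with its N-glycans gone. Its signal sequence is cleaved slowly, and a further delay would leave more molecules carrying an extra 2–4 kDa. That cause is unproven, but it could account for your entire shift, however precisely you fit the bands.

1. Check the tag position. A C-terminal FLAG detects both the soluble, cleaved form and the membrane-anchored, uncleaved form.
2. Denature control and treated lysates, and split each into a PNGase F digest and a mock digest. Run them on one gel with the digests in neighboring lanes. Verify completion, for example by checking that more enzyme lowers the bands no further.
3. Calculate the glycan contribution as the undigested gap minus the digested gap. With five occupied sites, divide this by 0.81 kDa to estimate mannoses per glycan. Your original calculation stands only if the digested gap is zero.
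4. If a gap remains, incubate microsomes in 0.1 M sodium carbonate, pH 11.5, for 30 minutes on ice, then ultracentrifuge through a sucrose cushion. Calnexin should pellet and calreticulin should be released. Signal retention predicts a greater share of EDEM1 in the treated pellet.
5. Test solubility in 1% Triton X-100 separately, since aggregates also sediment. Seek direct confirmation, such as N-terminal mass spectrometry, before adding delayed cleavage to your model.

Enter even the corrected value as a rough range, because gels give only apparent masses. The evidence for a persistent shift is qualitative and confined to overexpressed EDEM1 under long, high-dose treatment, so there is no standard correction to borrow. Both effects may occur together, and your own digest must apportion them.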